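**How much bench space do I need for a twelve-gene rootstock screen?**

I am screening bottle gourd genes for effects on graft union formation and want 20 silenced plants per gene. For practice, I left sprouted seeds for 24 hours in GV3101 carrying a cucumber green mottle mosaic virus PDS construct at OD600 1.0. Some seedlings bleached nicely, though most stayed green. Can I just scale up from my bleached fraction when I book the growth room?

Hold off on booking, because diluting your bacteria could shrink the screen to roughly a quarter of the space. OD600 1.0 is customary for leaves, but it can be much too dense for seeds that sit in it all day. With bottle gourd, expect only a minority to be silenced at 1.0 and most at around 0.4. Overload might stress the seedlings or trigger defences, though the reason has not been established.

Here is how to get a number worth scaling from.

1. Culture your strains under antibiotic selection for about 24 hours at 28°C.

2. Pellet the cells and take them up in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone.

3. Bring the OD600 down to 0.4. Multiply the volume you want by 0.4 and divide by the stock reading. For 150 mL from a stock at 1.2, mix 50 mL of stock with 100 mL of buffer.

4. Make up 0.2, 0.6, 0.8 and 1.0 as well for this first round, with replicate seed batches at all five. The 0.4 figure rests on little evidence, and your cultivar may differ. Include empty vector at every density, since a heavy inoculum can itself produce something resembling bleaching.

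5. Soak the germinated seeds for one day and sow. Leave out vacuum, nicking, surfactant and antioxidants such as cysteine. Soaking can do the job alone, and it preserves your cotyledons.

6. About three weeks later, count survivors and graftable plants with bleached true leaves. Pick the density with the highest p, where p is graftable bleached plants divided by seeds soaked.

7. Book 12 × 20 / p positions, plus room for controls and failed grafts. If p were 0.8, for example, you would need 300 before those extras.

8. Keep PDS controls in the real screen, and check each target by RT-qPCR in the tissue you will graft, at grafting age. Bleaching counts help with planning, but they cannot tell you how far each transcript has fallen.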